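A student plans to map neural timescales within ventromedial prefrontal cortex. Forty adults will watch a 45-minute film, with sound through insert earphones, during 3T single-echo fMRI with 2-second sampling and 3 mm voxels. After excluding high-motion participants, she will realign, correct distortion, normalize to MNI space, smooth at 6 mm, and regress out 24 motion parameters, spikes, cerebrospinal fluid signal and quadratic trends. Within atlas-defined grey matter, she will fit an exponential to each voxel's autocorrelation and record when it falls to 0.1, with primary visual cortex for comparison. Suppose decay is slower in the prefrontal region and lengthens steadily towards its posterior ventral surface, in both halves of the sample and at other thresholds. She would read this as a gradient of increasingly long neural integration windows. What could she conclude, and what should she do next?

Picture the water protons in a voxel on the posterior ventral surface during those 45 minutes. They sit just above the sphenoid sinus, where the boundary between air and tissue makes the magnetic field steeply uneven. As the head settles, that field changes and they dephase differently. Breathing shifts the field too, while slow changes in carbon dioxide alter the blood in nearby vessels. Their signal can therefore wander over tens of seconds without any change in neural activity.

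Would poor signal alone produce her result? Probably not, because thermal noise is nearly uncorrelated between volumes and should shorten the decay. Smoothing does not itself add temporal memory either, although it can spread a slow surface artefact into a tidy gradient. The greater danger is slow, structured noise that grows towards the sinus and basal vessels, exactly the direction of her effect, although results differ between labs on whether poor-signal voxels there actually show slower decay.

Does preprocessing remove it? Distortion correction puts signal back in place, but does not undo changing dephasing. Motion regressors and quadratic trends remove part of the wandering, while an average cerebrospinal fluid trace cannot represent every local fluctuation. An atlas mask still admits voxels mixing cortex with fluid and vessels, and sampling every two seconds can fold cardiac and respiratory rhythms into slow frequencies.

Her checks cannot separate these explanations. Both halves of the sample share the same anatomy, and other thresholds simply rescale the same fitted exponential. Visual cortex sits in a much more uniform field, so even that comparison mixes physics with biology.

She can report a reproducible gradient in fMRI signal autocorrelation, but I see a substantial risk that it is not neural, and I am confident this design cannot establish integration windows. Next, I would rescan a subset with multi-echo imaging and cardiac and respiratory recording. We would then ask whether the gradient survives removing non-BOLD and physiological components, in voxels with adequate signal, before interpreting it as neural.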